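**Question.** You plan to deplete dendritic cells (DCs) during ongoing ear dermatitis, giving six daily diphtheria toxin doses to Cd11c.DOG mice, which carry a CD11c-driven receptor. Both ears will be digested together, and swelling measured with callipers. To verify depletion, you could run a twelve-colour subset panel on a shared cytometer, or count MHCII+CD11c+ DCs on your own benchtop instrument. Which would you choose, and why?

**Model answer.** The simpler count lumps together cells that may respond differently. Unchanged members of a mixture dilute an effect, and opposing members subtract from it. Whole-cell assays, for instance, miss suppression of the signalling protein Rho at one membrane because it stays active elsewhere.

In allergic lung under this regimen, CD64+ inflammatory DCs rise and conceal the loss of conventional DCs. Inflamed skin might do likewise, making successful depletion look ineffective, although that needs checking.

I would therefore judge depletion with the subset panel, including XCR1, CD11b, Mgl2, CD64 and CD26. I would compare absolute numbers of XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs with equally inflamed, toxin-treated wild types. Losses in the first two, balanced by gains in the third, would establish masking.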